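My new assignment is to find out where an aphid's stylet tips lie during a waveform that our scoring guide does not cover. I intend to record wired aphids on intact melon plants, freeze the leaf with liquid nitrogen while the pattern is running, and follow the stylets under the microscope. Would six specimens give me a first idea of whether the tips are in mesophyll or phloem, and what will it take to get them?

Six would be a start, but a specimen counts only if the stylets are still in it. Dousing the aphid itself puts them at risk. They reportedly remain embedded more often when the melon leaf is doused from its other side, so I will mount leaf and wire on one holder and rotate it until the insect hangs below. Accounts put success at just a third to a half even then. I will schedule 12 to 18 freezes, plus spares for dissection, and pour every one onto the top of the leaf.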